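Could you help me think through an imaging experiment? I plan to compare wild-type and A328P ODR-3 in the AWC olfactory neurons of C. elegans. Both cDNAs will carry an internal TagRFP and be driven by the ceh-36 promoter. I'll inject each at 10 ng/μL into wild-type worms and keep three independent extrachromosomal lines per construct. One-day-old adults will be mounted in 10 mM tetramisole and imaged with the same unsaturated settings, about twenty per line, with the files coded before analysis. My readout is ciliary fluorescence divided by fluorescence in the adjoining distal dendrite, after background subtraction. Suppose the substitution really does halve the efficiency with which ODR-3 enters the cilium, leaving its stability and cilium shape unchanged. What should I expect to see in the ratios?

I start with what the ratio responds to, which is the amount of TagRFP per imaged area in the cilium relative to the neighbouring dendrite. Overall expression largely cancels, as does geometry if cilium shape is unchanged. In a simple steady state, the ratio follows the entry rate divided by the rate of removal, so halving entry should roughly halve it.

Could multicopy expression overload transport and create dendritic accumulation by itself? Arrays do vary, and saturation would lower the ratio in bright cells of either genotype. To fake a mutant defect, though, the mutant would need systematically higher expression, and to hide one, both proteins would need to be well into saturation. With the same promoter, the same modest 10 ng/μL, equal stability and three independent lines each, I think neither is likely to dominate. If the substitution did nothing, I would expect overlapping ratios across the two sets of lines. Plotting ratio against total fluorescence in the existing images would show whether the difference holds at matched expression.

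What else could contribute signal? The ceh-36 promoter can also drive expression in ASE, whose ending lies nearby. It would have to supply a substantial share of the measured fluorescence to matter, and the broad AWC wings are distinctive enough to outline consistently. Any remaining overlap would probably shift the size of the difference slightly without erasing it.

I would therefore expect a clearly lower cilium-to-dendrite ratio for A328P, roughly half the wild-type value, with relatively dimmer cilia and more signal left in the distal dendrite. For illustration, a wild-type ratio of 4 would become about 2. Individual worms may overlap, but the mutant lines should shift downward together. The design should detect this, although the exact fold change also depends on retention and exit and need not be precisely two.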